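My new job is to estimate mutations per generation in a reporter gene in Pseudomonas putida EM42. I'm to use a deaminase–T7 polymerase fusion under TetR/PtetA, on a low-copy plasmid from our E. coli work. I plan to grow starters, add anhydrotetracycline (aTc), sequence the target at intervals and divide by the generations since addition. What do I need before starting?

My calculation assumes that mutagenesis starts with aTc. Yet one such cassette, regulated in E. coli, is practically constitutive in an EM42 derivative even at low copy, and a highly active fusion mutates without inducer. Other labs' Tet designs do switch in P. putida, so results conflict and mine needs testing.

I'll put GFP in my exact vector and compare EM42 with and without 0.5 µM aTc after 2 h, against empty-vector cells. I'll also measure uninduced mutant frequency with the fusion. I'll count generations from induction only if both show it stays off beforehand.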